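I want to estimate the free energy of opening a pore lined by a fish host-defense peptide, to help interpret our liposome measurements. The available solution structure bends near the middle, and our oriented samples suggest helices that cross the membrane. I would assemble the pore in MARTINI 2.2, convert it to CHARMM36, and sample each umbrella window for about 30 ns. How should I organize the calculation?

I have to assign a secondary structure before any pore forms, and that choice could survive into my answer. With melittin and these force fields, a kinked assignment gives roughly 25 kJ/mol more than a continuous helix in cholesterol-free POPC, because short atomistic windows retain their starting structures. Both profiles look converged, so watching for drift would not protect me. Even for melittin the results vary from lab to lab, and for my peptide I should treat this as a risk to test.

Our oriented samples justify a continuous helix as the default, though they cannot validate its free energy. I will set 60° proper dihedrals with 400 kJ/mol force constants over the full backbone, including its ends. I will build the bent version in exactly the same way, with three independent replicas of each.

After backmapping and 50 ns of atomistic simulation, I will compare how many peptides line the pores and what shapes they take. Even if they look alike, I will calculate both profiles, since earlier windows also count. Agreement within replica error means I use the helix, and disagreement means I report both.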